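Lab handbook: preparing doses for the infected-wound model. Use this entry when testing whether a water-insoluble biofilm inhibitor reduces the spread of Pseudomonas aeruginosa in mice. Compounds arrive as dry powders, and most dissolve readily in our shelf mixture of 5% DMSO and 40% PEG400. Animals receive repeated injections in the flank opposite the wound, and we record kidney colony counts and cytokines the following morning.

These readings arise from drug and solvent acting together. The shelf mixture inhibits Pseudomonas and can lower counts and inflammation even from a distant site.

1. Start with 10–20% w/v aqueous sulfobutylether-β-cyclodextrin instead, because a matched control cannot reveal benefit that the solvent has already masked.
2. Compare vehicle with equal-volume saline in infected mice on the intended schedule, because animal evidence is sparse and any vehicle might be active.
3. Proceed only if the shift is small beside the expected drug effect, and retain both controls to catch later interference.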